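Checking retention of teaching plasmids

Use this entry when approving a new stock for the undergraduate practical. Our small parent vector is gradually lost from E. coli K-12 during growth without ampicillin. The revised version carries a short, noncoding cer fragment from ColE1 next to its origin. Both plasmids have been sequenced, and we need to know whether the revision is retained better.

1. Check what the insert encodes. Type IA cassettes need flanking lac operators and backbone lacIq because spreading ParB can silence neighboring genes. The cer site uses host proteins to resolve dimers and brings no spreading protein, so test it unmodified.
2. Passage three independent cultures per plasmid without ampicillin, allowing plasmid-free cells to accumulate.
3. Plate nonselectively at 0, 20 and 40 generations, so that every cell can count.
4. Replica plate onto ampicillin and divide resistant colonies by total colonies. Consistently higher retention than the parent indicates stabilization.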